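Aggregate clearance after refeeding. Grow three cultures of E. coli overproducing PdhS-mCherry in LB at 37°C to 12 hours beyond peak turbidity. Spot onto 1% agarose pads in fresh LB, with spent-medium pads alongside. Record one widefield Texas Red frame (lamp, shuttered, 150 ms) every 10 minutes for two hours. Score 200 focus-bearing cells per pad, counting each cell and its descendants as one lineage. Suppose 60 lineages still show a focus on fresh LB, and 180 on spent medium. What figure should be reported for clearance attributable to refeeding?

A focus marks aggregated PdhS-mCherry, and scoring whole lineages means that an aggregate simply passed to one daughter still counts as present. Bleaching could also make a focus vanish, but 13 shuttered frames of 150 ms total only about two seconds of lamp light, too little to erase bright mCherry foci. The spent-medium pads receive the same exposure and keep 90% of theirs.

Clearance is 140 of 200 lineages (70%) on fresh LB and 20 of 200 (10%) on spent medium. Report 60 percentage points of clearance attributable to refeeding over two hours, calculating the difference for each of the three cultures to show the spread.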